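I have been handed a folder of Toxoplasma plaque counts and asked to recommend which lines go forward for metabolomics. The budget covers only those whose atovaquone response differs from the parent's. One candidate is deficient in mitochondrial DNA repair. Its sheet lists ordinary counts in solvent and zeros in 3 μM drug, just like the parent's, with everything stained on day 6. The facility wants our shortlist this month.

Day 6 is early for a repair mutant in atovaquone. Slow survivors would also score zero, so I cannot drop this line yet. I will repeat the assay, adding drug after 4–5 hours of invasion and leaving it on. I will check spare plates for healthy vacuoles on days 5 and 7, fix solvent plates while countable, and fix both treated lines around day 12. That timing comes from one lineage, so my spares will guide it. The shortlist can then rest on each line's survival, calculated as 100 × treated plaques / solvent plaques.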